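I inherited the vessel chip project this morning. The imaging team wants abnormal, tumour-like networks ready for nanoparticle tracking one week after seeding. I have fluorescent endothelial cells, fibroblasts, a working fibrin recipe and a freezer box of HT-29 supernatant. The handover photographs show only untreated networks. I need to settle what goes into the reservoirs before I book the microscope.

My instinct is half supernatant, but that risks vessels too distorted to carry particles, however strong their tumour markers. I'll start with one-third from 48 hours. Supplemental VEGF and FGF will come out at 24 hours, controls included, because that dose worked on that schedule. Some labs keep both and still perfuse unconditioned networks, so I'll pilot both schedules with and without supernatant. Since evidence for the limit is thin, I'll try one-quarter too. Whichever gives tortuous vessels that dependably pass 70 kDa dextran on day seven becomes my recipe.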